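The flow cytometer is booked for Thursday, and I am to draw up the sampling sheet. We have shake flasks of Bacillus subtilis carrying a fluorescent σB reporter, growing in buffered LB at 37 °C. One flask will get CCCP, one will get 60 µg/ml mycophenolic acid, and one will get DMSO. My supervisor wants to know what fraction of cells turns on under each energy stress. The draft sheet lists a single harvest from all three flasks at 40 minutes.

A shared harvest would mostly tell me which drug is quicker. CCCP acts within tens of minutes and its effect fades, whereas mycophenolic acid is slow in bulk culture as well as in chips. At 40 minutes I could call nearly all of its cells negative when they simply have not responded yet.

The mother machine guide is about three hours to half-maximal signal, followed by a sustained high level. I cannot assume that exact timing in flasks, so I need a time course before Thursday. I will sample CCCP every ten minutes early on, and mycophenolic acid every half hour for ten hours. I will dilute with warm, matching medium as needed, since entering stationary phase also activates σB.

For each time I will compute (mean − baseline)/(maximum − baseline). The mycophenolic acid harvest goes where that stays above roughly 0.9, provisionally at six to eight hours, and the CCCP harvest goes at its peak. Each gets a DMSO sample of the same age to set the positive gate.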